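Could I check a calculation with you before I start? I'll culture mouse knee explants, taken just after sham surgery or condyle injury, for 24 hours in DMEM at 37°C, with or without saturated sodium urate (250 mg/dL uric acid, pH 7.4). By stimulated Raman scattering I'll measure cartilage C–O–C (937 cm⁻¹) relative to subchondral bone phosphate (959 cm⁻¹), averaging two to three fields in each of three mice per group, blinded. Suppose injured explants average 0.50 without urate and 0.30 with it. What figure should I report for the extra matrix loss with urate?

The ratio falls by 0.50 − 0.30 = 0.20, and 0.20 divided by 0.50 is 40%. Reading that as matrix loss requires the bone reference to stay steady and the cartilage band to remain a fair measure of matrix.

Injury or urate could in principle alter the phosphate signal. However, both groups in this comparison are injured, so any effect of injury alone is shared. For urate to produce the whole difference through the denominator, bone phosphate would have to rise by about 67%. Mineral changes very little in 24 hours at pH 7.4, and any dissolution would raise the ratio, slightly hiding cartilage loss. Even a 5% shift in the reference would only move the estimate to roughly 37 to 43%.

Urate at 250 mg/dL is far above its physiological solubility, so crystals are likely and could interfere optically. Its strong Raman bands lie away from 937 and 959 cm⁻¹, however, and deposits should sit mainly on exposed surfaces. Rinsing and imaging clear fields at matched depth should keep any effect well below a 40% change.

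The figure to report is a 40% lower cartilage C–O–C to bone phosphate ratio with urate than in injured explants without it, an absolute decrease of 0.20, with the interval calculated from the three mouse means per group. This is reasonably interpreted as extra matrix loss, expressed as relative Raman signal rather than tissue mass. The corresponding sham comparison will show whether the urate effect is greater after injury.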